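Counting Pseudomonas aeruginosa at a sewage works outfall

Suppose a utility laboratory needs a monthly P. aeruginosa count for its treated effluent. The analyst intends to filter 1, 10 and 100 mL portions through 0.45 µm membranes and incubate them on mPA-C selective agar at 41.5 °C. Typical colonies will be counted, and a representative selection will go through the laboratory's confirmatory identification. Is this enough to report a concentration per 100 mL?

It is, and the reason lies in the choice of medium.

Effluent counts do need an extra step when the membranes are cultured on a different selective medium, RAPID'P. aeruginosa agar, at 41.5 °C. There, roughly a quarter of the blue, green or brown colonies fail to grow again when streaked directly on fresh plates of that agar. Nearly all the failures are other organisms, so restreaking is a cheap way to remove false positives.

This analyst is using mPA-C, on which restreaking makes no difference. A second round of selective plates would take time without improving the count. Colonies that merely resemble P. aeruginosa are dealt with by the confirmatory identification already in the plan, so the work follows the ordinary sequence.

1. Mix the sample and filter each portion, adding sterile diluent to the small volumes so that the cells spread evenly.
2. Lay each membrane face up on mPA-C without trapping air. Incubate at 41.5 °C for the time given in the laboratory's procedure for that medium.
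3. Choose a membrane with well-separated colonies in the procedure's counting range. Record the volume of effluent filtered, V, in millilitres.
4. Count the colonies with the appearance specified for mPA-C, and call this number N.
5. Put a representative selection of n colonies through the usual confirmatory identification. Record the number, k, that prove to be P. aeruginosa.
6. Calculate colony-forming units per 100 mL as N × (k/n) × 100/V.

The fifth step deserves the most care, because appearance gives only a presumptive count and the confirmed fraction scales the whole result. Pick across the range of typical colonies instead of favouring the largest.

The laboratory should carry out its plan as written and report the confirmed concentration.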